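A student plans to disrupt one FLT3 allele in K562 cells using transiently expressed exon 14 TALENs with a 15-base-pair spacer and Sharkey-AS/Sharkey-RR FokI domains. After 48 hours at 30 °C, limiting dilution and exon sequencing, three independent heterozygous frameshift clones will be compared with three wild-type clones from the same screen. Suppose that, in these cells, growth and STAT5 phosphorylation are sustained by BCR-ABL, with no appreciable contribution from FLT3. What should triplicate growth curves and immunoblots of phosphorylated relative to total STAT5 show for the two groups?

A heterozygous frameshift should reduce the amount of functional FLT3 the cells can make. However, BCR-ABL sustains both proliferation and STAT5 phosphorylation here, and the edit leaves it untouched. Removing part of an input that contributes nothing appreciable should change neither readout.

Could cutting elsewhere in the genome create a difference anyway? The AS and RR FokI domains work as an obligate heterodimer, so efficient cleavage needs both TALENs bound at a suitable spacing, and their expression is brief. To mimic an FLT3 effect, unintended mutations would also have to alter growth or STAT5 signalling in the same direction in three independent edited clones while sparing the wild-type clones exposed to the same nucleases. That is too unlikely to alter the prediction.

The growth curves should therefore overlap, with similar doubling times, and the immunoblots should show strong STAT5 phosphorylation with essentially the same ratio of phosphorylated to total STAT5 in both groups. Any small differences should reflect ordinary clonal variation and should not track FLT3 genotype.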